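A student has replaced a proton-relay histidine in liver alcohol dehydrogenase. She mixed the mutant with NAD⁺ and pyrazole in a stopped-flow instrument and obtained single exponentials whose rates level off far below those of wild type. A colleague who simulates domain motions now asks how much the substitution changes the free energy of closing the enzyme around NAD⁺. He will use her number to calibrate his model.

**1. What is the usual route to this number, and where does it fail?**

One usually takes the plateau as the closing rate and derives an equilibrium constant from the same data. But pyrazole, after binding the closed enzyme, must lose a proton and form an adduct. That chemistry is first-order, so extra pyrazole cannot hurry it. A damaged relay can make it rate-limiting while the traces remain perfectly clean. The simulation would then be calibrated to a closure defect that may not exist.

**2. What should she measure first?**

She should compare pyrazole with trifluoroethanol, which deprotonates without forming an adduct, and caprate, which is already ionized. If closure precedes their binding, its constants must be identical for all three.

She follows tryptophan quenching, exciting at 295 nm and collecting at 320–340 nm. She mixes enzyme, at about 2 µM sites, with NAD⁺ (A) plus trap (L), varying both and treating wild type identically. Reasonable starting ranges are 0.05–1 mM NAD⁺ and 4–30 mM trifluoroethanol. For each trap she fits:

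k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L])

She drops the K_ia term if it is undetermined, or uses a hyperbola if trap concentration has no effect. A large loss in k_lim and k_lim/K_A with only one trap implicates that trap's chemistry. She also follows 10 µM phenol red at 559 nm in nearly unbuffered sodium sulfate under nitrogen. A slow rate that matches proton release and rises with pH points to deprotonation after binding.

**3. How does she obtain the free energy?**

She globally fits the fastest trap's progress curves by numerical integration, giving each enzyme species its own fluorescence factor, and checks the implied dissociation constants against steady-state values. Then K = k_close/k_open, and ΔΔG = −RT ln(K_mutant/K_wild-type). She labels the result model-dependent, since even that trap may partly limit the rate.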